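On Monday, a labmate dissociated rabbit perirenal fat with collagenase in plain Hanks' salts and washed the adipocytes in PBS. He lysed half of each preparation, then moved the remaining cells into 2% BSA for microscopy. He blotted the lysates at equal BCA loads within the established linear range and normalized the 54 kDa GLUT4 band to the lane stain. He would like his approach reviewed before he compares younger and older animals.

His normalization is sound, and he can compare the age groups using each animal's background-corrected band-to-lane ratio. Had the cells met BSA before lysis, I would ask for a fresh isolation without it, since it lingers despite washing, dilutes the cellular protein in each load and can masquerade as GLUT4. But he digested in plain salts and made the lysates first. Only the cells set aside for microscopy received albumin, and they never reached the gel. He needs neither extra washes nor a different loading control.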